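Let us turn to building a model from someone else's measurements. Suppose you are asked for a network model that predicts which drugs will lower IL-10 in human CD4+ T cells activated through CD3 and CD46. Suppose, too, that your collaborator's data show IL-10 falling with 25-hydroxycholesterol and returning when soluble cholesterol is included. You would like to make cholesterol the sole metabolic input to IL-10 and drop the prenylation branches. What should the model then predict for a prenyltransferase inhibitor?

Data like these arise from everything the supplement does, including what it does to the block. The oxysterol represses SREBP-2, which drives genes for cholesterol synthesis and uptake. In these T cells, soluble cholesterol given alongside it brings those transcripts back together with IL-10. So you cannot treat the rescued cells as having cholesterol but lacking intermediates. Your simplified model would predict that prenyltransferase inhibitors do nothing, purely because you deleted their route.

Ask your collaborator for donor-matched cultures with vehicle, each sterol and the pair. Have LDLR, HMGCS1, FDFT1 and DHCR7 measured by qPCR against 18S, scaled to vehicle, beside IL-10. Continued repression would favour bypass, but expect recovery. Enter that as lost repression, since transcripts do not measure flux, and request a carrier-only control and a test of cholesterol against a statin block.

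Atorvastatin lowers IL-10 in these cells and mevalonate prevents the fall, so the pathway belongs in your model, though that does not identify the product. Keep the prenylation branches, and base your drug prediction on direct tests with prenyltransferase inhibitors.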